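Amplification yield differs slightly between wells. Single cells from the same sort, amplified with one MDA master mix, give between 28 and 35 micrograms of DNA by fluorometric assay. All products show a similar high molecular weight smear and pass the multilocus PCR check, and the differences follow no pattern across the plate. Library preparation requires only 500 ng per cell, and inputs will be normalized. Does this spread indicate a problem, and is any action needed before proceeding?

No, a range of 28 to 35 micrograms is normal for MDA, and no corrective action is needed. The reaction runs to a plateau, and small differences in pipetting and in sampling viscous DNA easily explain about 11% either side of the midpoint. Yield within this range says little about genome coverage, so there is no reason to favor the higher wells. The multilocus PCR is more informative, and every product passed.

Proceed with all cells at 500 ng each. When normalizing, mix well and measure a working dilution, since concentrated MDA product pipettes unevenly. Store the remainder at −20 °C for validation or repeat libraries.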